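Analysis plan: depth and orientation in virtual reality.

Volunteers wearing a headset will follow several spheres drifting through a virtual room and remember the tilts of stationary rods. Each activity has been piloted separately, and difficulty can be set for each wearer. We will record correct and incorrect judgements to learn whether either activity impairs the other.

These accuracies arise from how wearers divide their effort, which trial timing can steer. If the sphere task sits between studying and testing the rods, it may take priority and leave memory bearing the loss, despite calibration and even when answered first.

Rods and sphere cues will therefore appear simultaneously. After the motion, both probes will appear together, and only then will a random prompt request one judgement. For each task, we will calculate logit(accuracy alone) minus logit(accuracy combined), where logit(p) = ln[p/(1−p)]. Two positive costs will indicate mutual interference.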